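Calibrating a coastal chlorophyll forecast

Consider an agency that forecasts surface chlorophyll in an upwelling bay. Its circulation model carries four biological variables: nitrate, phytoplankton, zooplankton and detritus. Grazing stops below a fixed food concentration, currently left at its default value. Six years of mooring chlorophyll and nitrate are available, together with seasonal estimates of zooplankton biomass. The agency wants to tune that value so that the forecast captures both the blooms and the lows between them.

A fixed feeding threshold deserves suspicion when it is shared by grazers of different sizes feeding on competing phytoplankton classes. It can then favor the smallest cells and suppress diatoms behind a reasonable chlorophyll field, and thresholds should be made to increase with grazer volume. This model, however, has one phytoplankton pool and one zooplankton pool. There are no size classes for the threshold to favor, and the quantity being forecast is the one measured. Ordinary calibration of a single value is appropriate.

Begin by setting aside the last two years for validation. Check the mooring record for fouling and daytime fluorescence quenching, and match model output to the sensors' depths and times. Use the same biomass-to-chlorophyll conversion in every run.

Next, confirm the grazing equation and its units. A usual form is g = gmax·X/(X + k), with X = max(P − T, 0). Here P is phytoplankton biomass, T is the threshold, gmax is the maximum specific ingestion rate and k is the half-saturation constant. P, T and k must share units.

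Run the first four years at the default threshold and at one quarter, one half, twice and four times that value, using identical forcing and spin-up. Score each run by the root mean square error of log chlorophyll, which keeps a few large blooms from controlling the fit. Refine the search around the best value. Pay particular attention to the lows, where the threshold acts most directly.

Then check that nitrate and zooplankton biomass remain reasonable, since a grazing parameter can compensate for faulty nutrient supply. Finally, run the two reserved years without further adjustment and compare the error with that of a simple seasonal climatology. If the model does better, adopt the fitted threshold and report the validation error with the chlorophyll forecast.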